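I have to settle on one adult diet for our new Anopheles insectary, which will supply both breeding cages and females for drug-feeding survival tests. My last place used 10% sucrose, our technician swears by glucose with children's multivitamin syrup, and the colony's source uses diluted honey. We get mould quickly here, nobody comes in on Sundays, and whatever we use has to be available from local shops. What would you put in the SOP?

Specify 10% sucrose for both breeding and test cages: 100 g of white table sugar made up to a litre with boiled, cooled water. It's consistent, whereas honey varies between jars.

For the first 48 hours after emergence only, substitute 5% multivitamin syrup with 5% sucrose, changed daily and timed to avoid Sundays. This may improve control survival, while longer supplementation can inflate ivermectin LC50s. Effects may vary with syrup, species and drug, so initially check survival and LC50 against sucrose-only females.

Prepare sucrose weekly and refrigerate it. Replace bottles and wicks on Monday, Wednesday and Saturday, or sooner if cloudy or mouldy, and never top up. A full 50 to 100 mL bottle covers Sunday. Give test cups small wick feeders too, since pads dry out.

Keep a backup cage on honey for two generations while the colony settles. If survival or egg output drops, trial your technician's recipe continuously in breeding cages only. For persistent mould, change feeders every working day and boil the bottles.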